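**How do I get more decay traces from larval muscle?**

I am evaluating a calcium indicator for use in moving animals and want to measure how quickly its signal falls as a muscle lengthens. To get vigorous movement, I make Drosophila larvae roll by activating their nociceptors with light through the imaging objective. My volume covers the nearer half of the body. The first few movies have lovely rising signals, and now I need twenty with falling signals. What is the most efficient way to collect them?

**Best answer:** Switch your trigger to the downstream Goro command neurons, which can give both contracting and relaxing views. Larvae roll toward the side receiving nociceptive input, and your light probably stimulates the nearer nociceptors most. Expect roughly 80% of your current rolls to show the facing muscles shortening into the C-bend, while relaxation happens out of sight.

If you keep this trigger, allow about six rolls per relaxing view, or 120 for your twenty. That estimate rests on limited evidence, so tally both views as you go, and fit decays only from relaxing ones.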